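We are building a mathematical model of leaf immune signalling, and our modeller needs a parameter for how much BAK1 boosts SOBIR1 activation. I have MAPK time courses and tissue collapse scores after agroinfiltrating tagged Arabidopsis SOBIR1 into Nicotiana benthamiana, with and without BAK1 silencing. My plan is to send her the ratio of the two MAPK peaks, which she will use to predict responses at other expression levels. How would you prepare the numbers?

Hold back that ratio, because it mixes activation with receptor supply. BAK1 silencing lowers SOBIR1 protein, even though kinase-dead SOBIR1 accumulates more than the active form. Your model would assign the effect of missing receptor to the activation parameter and carry that error into its predictions.

First, measure supply. Express SOBIR1 with P19 in both groups, collect leaves at roughly 40 hours, ahead of collapse, and immunoprecipitate from identical amounts of total protein. Crude extract may give no band. Give your modeller the fold change as a separate input, and expect that silenced samples may be too weak for phosphorylation measurements.

Second, interfere with BAK1 while leaving it present. In unsilenced plants, combine SOBIR1 with a neutral control, wild-type BAK1 or one of two untagged dominant negatives. These are D416N, which lacks kinase activity, and C408Y, which retains most of it but is defective in immunity. Use starting OD600 values of 0.5 for each construct and 1 for P19.

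Third, run the SOBIR1 immunoprecipitates on a gel and image Pro-Q Diamond staining before applying Sypro Ruby. Calculate Pro-Q/Sypro for each receptor band, divide by the neutral control's value and multiply by 100. A kinase-dead SOBIR1 lane shows the background.

Fourth, verify that SOBIR1 amounts are similar across treatments, and repeat with adjusted inocula if they differ. Less collapse and less phosphorylation per receptor than with wild-type BAK1 justify a BAK1-dependent activation term. Competition may be incomplete, so do not treat the variants as zero BAK1 activity.

Fifth, test the variants against Cf-4 with Avr4 before extending the model to ligand responses.

Leave direct transphosphorylation and the order of events open. A stabilisation term would also be an assumption, since stunted, silenced plants might just express transgenes badly. Check SOBIR1 transcripts and an unrelated membrane protein first, and remember that other SERKs may be silenced too.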